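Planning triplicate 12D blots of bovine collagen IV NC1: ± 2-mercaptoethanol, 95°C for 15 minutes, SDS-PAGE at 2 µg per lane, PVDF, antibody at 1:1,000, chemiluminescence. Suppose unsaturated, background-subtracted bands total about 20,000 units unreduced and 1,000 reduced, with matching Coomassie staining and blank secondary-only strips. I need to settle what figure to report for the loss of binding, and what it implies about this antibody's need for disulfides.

SDS and heat disrupt noncovalent structure but largely leave disulfides intact, so unreduced NC1 keeps its internal loops and can regain some local shape on the membrane. Adding 2-mercaptoethanol opens those loops, and the paired lanes test whether 12D needs them.

Could 15 minutes at 95°C have destroyed the epitope by itself? Both samples get the same heating, and the unreduced one still gives 20,000 units, so ample epitope survives. Any heat damage is shared and cannot explain the gap. Matching Coomassie staining supports equal loading, the blank strips exclude secondary-antibody binding, and unsaturated bands allow a meaningful ratio.

The reduced sample retains 1,000/20,000, or 5%, of the signal. Report an approximately 95% loss of binding on reduction, or about 20-fold, calculating it within each blot and giving the mean and standard deviation of the three.

Recognition of NC1 by 12D on blots therefore depends strongly on intact disulfides, consistent with a conformational epitope that they hold in shape.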